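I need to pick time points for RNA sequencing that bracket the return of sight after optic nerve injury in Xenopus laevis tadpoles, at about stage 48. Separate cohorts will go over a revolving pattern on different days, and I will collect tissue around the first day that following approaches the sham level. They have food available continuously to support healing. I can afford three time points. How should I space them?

Secure the recovery curve before choosing. Continuously fed tadpoles often barely swim, so animals that can see again may score as blind and mislead your timing. Put each cohort and its shams in fresh medium without food 24 hours before its test, and refeed once scoring ends. Keeping them full suits avoidance learning, but here you need swimmers. That interval is a rule of thumb, so first check that injured animals tolerate it and mostly swim. Then sample before, during and after the rise in following, with matched feeding histories.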